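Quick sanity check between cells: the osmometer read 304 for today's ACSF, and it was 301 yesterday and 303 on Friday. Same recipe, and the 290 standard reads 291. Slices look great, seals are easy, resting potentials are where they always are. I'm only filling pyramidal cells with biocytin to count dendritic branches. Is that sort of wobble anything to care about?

No, that's normal. A spread of 3 mOsm is about 1%, which is what you'd expect from the osmometer and from making up a fresh batch. Your standard reads true, the cells are healthy, and a difference that small won't change a branch count.

I'd only look into it if a batch came out about 10 mOsm from your usual value, in which case read a fresh sample and remake it if the number holds. Go ahead and patch the next cell.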